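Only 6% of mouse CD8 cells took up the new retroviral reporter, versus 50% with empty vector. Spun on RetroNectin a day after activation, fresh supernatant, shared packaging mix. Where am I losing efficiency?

You're most likely losing it at virus production. Getting 50% with empty vector shows that your activation, RetroNectin and packaging mix work, which leaves low titer from the new construct as the best bet. A large insert, an internal polyA signal or cryptic splice sites can all reduce full-length genomes, while a reverse-oriented cassette can lower titer by generating double-stranded RNA. A poor or recombined plasmid prep can do the same.

The other main possibility is that more cells are transduced than you can see. If you're scoring a signal-dependent reporter, or a dim marker behind an IRES or weak promoter, 6% may be just the brightest cells. Score a constitutive marker if there is one, or apply a known inducing stimulus. Less often, the insert is toxic, in which case the positive fraction will fall between days two and five and you'll need weaker expression.

To separate these, titrate both supernatants on 3T3s with 8 µg/mL polybrene and read them at 48 to 72 hours, saving cells for vector copy qPCR after a few passages. Few positives and few copies mean low titer, while plenty of copies with little signal means poor expression. If both vectors perform equally well, look at expression or toxicity in the T cells. Send the plasmid for whole-plasmid sequencing meanwhile.

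For the next attempt, concentrate the reporter virus about tenfold, or load the RetroNectin plate twice, spinning at 2,000 × g for two hours at 32°C. Add blasting cells at about a million per mL with IL-2, and transduce at both 24 and 48 hours after activation. If the cassette is reversed, try adding a Nodamura virus B2 plasmid during packaging. Leave B2 out if the vector already prevents double-stranded RNA with an intron carrying an antisense polyA signal, since it can then lower titer.

If titer stays low, trim the insert and remove any polyA signal facing the same way as the viral transcript. In the meantime, sorting and expanding the 6% may give you enough for a pilot.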